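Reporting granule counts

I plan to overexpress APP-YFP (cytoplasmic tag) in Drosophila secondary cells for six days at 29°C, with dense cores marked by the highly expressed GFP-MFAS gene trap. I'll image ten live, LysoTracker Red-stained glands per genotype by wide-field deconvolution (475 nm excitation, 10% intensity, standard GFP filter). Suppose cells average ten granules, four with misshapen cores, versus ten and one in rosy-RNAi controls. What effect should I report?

Let's follow a secondary cell through this. It spends six days at 29°C making APP-YFP and packing GFP-MFAS into large granule cores. It is then dissected out within its gland, bathed briefly in LysoTracker, mounted and illuminated. Could that handling deform the cores? They are protein aggregates formed over hours, so minutes in buffer and modest illumination are unlikely to remodel them. Control cells on the same schedule experience the same warmth and handling, so we would need a large, rapid, genotype-specific injury to create three extra abnormal cores per cell.

Now the 475 nm light comes on. It excites YFP as well as GFP, and a standard GFP filter passes some of that emission. Only the APP cells contain YFP, so could we mistake it for misshapen cores? It would have to rival the core's brightness and overlap its outline. But YFP is excited well below its peak here, and the tag sits on the cytoplasmic face of membranes, or in the cytosol after cleavage. Highly expressed GFP-MFAS is concentrated into a bright body a few micrometres across inside the lumen. We would expect at most a faint rim or haze, unlikely to change its scored shape. An APP-YFP gland without the trap, imaged at the same settings, would document that.

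We should report that APP-YFP overexpression raises the proportion of granules with misshapen cores from about 10% to 40% relative to rosy-RNAi controls. That is 30 percentage points, or fourfold, with granule number unchanged at about ten per cell.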